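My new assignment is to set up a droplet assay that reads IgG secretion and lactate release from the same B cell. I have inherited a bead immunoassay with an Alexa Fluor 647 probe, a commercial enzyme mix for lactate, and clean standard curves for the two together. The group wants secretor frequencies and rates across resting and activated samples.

Those curves leave out the cells. Given this mix, anywhere from a tenth to over half of B cells may wipe out dye signal, apparently by oxidation. That is known only for one kit and mouse cells, so I need to test ours.

The essential comparison is live cells with and without mix, including our most activated sample, imaged every ten minutes. Since bead ratios can disguise fading, I will score whole-droplet intensity before any secretion rates: percent loss = 100 × (initial − lowest later) / initial. I will flag anything beyond the median plus three standard deviations of occupied, mix-free droplets, checking tracking and empty neighbors.

Cell-free droplets with mix and added lactate will test the chemistry alone. About 10 mM N-acetylcysteine, given for 30 minutes beforehand and in the droplets, should bring flags back to baseline. It may disturb cells and lactate readings, so it stays diagnostic.

I will log flagged cells as unmeasurable and report their fraction per condition. Losing them skews the rest toward low lactate, so I will compare unflagged secretion with the mix-free run, and use that run for population IgG if flags are common.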